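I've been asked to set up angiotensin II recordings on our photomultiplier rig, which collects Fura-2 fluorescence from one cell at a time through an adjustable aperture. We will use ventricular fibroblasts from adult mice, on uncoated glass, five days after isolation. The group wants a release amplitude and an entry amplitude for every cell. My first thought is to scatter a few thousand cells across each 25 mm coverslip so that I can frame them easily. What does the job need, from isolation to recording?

Each trace arises in two stages: angiotensin II releases stored Ca²⁺ while the bath has none, and entry appears when I put Ca²⁺ back. Both depend on how the cell was grown, however few cells the detector sees. Scattered on glass, these fibroblasts will be myofibroblast-like by day 5, with reduced release and no measurable entry. I therefore need to record single cells inside a patch of more than about 300 cells/mm².

I'll pre-plate the ventricular non-myocytes from one heart in a 25 cm² flask, using medium 199 with 10% fetal calf serum, 0.1 µM insulin and antibiotics, and change the medium two hours later. At 24 hours I'll trypsinize, wash and resuspend at 1,000 cells/µL. Each dry coverslip gets one 10 µL drop, then 1–2 hours in the humidified incubator, then 1–2 mL of medium.

The width of that drop is what I most need to control. Starting density equals attached cells divided by πd²/4, with d the drop's diameter. If all 10,000 attach, 6 mm gives about 350 cells/mm², but 8 mm gives only about 200. I'll keep it within about 6 mm. I won't add TGF-β, since 10 ng/mL lowers release and entry even in dense cultures.

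At least 24 hours before recording, I'll swap the serum for 0.01% bovine serum albumin. On day 5 I'll load 5 µM Fura-2 AM for 30 minutes at room temperature. I'll record release with 100 nM angiotensin II in Ca²⁺-free solution containing 300 µM EGTA, and entry on return to 2 mM Ca²⁺.

Lone cells at the rim will be tempting to frame, but I'll pass them over. I'll count nuclei around each recording site to keep density alike between coverslips, and close the aperture down onto one cell body in the interior of the patch.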